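Food dyes are meant to reveal what a fly has eaten by colouring its gut. Papaverine, however, gradually makes the blue dye indigo carmine less visible, so flies that swallow the two together can be scored as having refused the meal.

Fluorescent tracers do a similar job for drug-carrying emulsion droplets, showing how many enter cells. Curcumin dims the tracer DiD when they share a droplet, which can suggest that fewer were taken up. Neither mechanism is known, but in both cases the agent being applied weakens the signal used to assess it.

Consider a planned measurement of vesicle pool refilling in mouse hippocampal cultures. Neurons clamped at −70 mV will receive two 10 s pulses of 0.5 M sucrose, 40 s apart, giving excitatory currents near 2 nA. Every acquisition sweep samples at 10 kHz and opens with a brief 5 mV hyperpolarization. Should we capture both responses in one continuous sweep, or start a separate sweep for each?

Here the agent is sucrose, and recorded current corresponds to colour or fluorescence. The link between them is a particular fact of these recordings: sucrose can raise access resistance, roughly twofold by the second pulse, though the size needs confirming on each rig. Driving force is lost, and the smaller response is mistaken for vesicles not yet replaced. At 2 nA, a rise from 8 to 16 MΩ should take about a fifth off the second peak, and usually less off the charge.

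A troublesome dye can be exchanged, but a whole-cell recording always has access resistance, so it must be tracked. Choose separate sweeps, which give each response its own voltage step. Time that step about 100 ms before the sucrose, and divide 5 mV by the peak capacitive current, so that 500 pA, for example, means 10 MΩ. Report both resistances, and use the uncorrected charge ratio only to compare groups with similar amplitudes and resistance changes.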